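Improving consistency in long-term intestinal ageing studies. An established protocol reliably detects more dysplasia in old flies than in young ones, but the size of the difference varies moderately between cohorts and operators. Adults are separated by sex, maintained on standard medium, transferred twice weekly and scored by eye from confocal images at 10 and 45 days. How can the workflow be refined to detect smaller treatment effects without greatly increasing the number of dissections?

I would start by replacing scoring by eye with a blinded, continuous measurement, since that reduces operator variation and can be tested without new dissections. Have each operator score the same 30 to 40 coded archive images twice. Disagreement on identical images points to scoring, while cohort differences that survive rescoring by one person point to husbandry or sample preparation.

Choose one primary outcome in advance, such as the fraction of cells positive for a progenitor marker in a defined part of R4, measured with a fixed macro. Whole-midgut phospho-histone H3 counts are a useful secondary measure, though noisier. Standardise imaging position, stack depth and acquisition settings. If visual grading must stay, use a reference image panel and average two blinded scorers.

Next, tighten the husbandry. Transfer every two days, because bacterial buildup promotes dysplasia and twice-weekly changes leave uneven exposure. Always dissect at the same time of day and the same interval after a transfer. Control larval density, allow a fixed 48 hours of mating before separating the sexes, and house about 20 flies per vial. Females usually offer the greater range of dysplasia, so concentrate on them unless sex differences matter.

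Run treatment and control together in every cohort, with shared food batches and each operator dissecting equal numbers of both. Sample more vials with fewer flies each, for example four guts from each of eight vials, and analyse with cohort and operator as blocks and vial as a random effect.

You can also redistribute the dissections. Keep a small day-10 group as a baseline check and put the rest into aged flies. If day-45 controls approach the top of your scale, pilot day 30 to 35, which also reduces survivor bias, and record deaths throughout.

Use the first revised cohort for a power calculation. Cutting the standard deviation by 30% gains about as much as doubling the sample size.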